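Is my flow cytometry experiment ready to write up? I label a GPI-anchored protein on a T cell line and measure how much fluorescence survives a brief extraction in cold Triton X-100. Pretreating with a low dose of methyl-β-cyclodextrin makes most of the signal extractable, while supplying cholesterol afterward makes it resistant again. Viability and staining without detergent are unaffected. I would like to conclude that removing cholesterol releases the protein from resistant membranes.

For now, you can say that detergent resistance is sensitive to cyclodextrin and restored by cholesterol loading. Naming the lipid responsible takes more work, whether the readout is a cytometer or a gradient. Low doses can remove sphingolipids and phosphatidylcholine while overall cholesterol reads normal, and supplied cholesterol may make up for their absence.

Split each culture into vehicle, cyclodextrin, add-back and time-matched recovery tubes. Before adding antibody or Triton, reserve enough cells from each to prepare membranes. Measure cholesterol, phosphatidylcholine and sphingolipids, for example by quantitative mass spectrometry, and divide each amount by membrane protein. The fraction removed is 1 − treated/vehicle. Do this with at least three independent cultures.

Your conclusion gains support if cholesterol alone declines and add-back brings both its level and the retained fluorescence back to control. If several classes decline, see whether suppressing cholesterol synthesis reproduces the shift.

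Plenty of groups do see substantial cholesterol extraction, and evidence for the alternative pattern is limited. Those reserved cells will let you check which applies to your line.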